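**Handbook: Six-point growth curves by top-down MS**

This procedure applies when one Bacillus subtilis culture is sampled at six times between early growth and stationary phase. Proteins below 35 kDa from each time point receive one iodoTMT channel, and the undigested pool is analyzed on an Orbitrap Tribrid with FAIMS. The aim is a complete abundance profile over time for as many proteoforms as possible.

Intact iodoTMT-labeled proteoforms shed reporters poorly at the energies that sequence them well. Stepped HCD at 30/40/50% may therefore leave three quarters of cysteine-containing identifications without a full profile.

1. **Fragment every precursor twice, with 25% CID and 80% HCD.** The former identifies it and the latter frees reporters. This roughly doubles complete profiles, despite fewer identifications.
2. Forecast profiles as identifications × cysteine-containing fraction × reporter completeness. Begin with 0.4 and 0.6 for those fractions, because gaps persist even with paired scans.
3. Isolate at 2 m/z and step the FAIMS voltages to preserve yield while limiting interference.
4. Sum reporters across scans matching in deconvolved mass within 10 ppm and 30 seconds, which steadies ratios slightly.
5. Retain cysteine-containing proteoforms with all six time points, since only cysteines carry the tag.
6. Measure completeness on a first injection and revise the forecast. Few energy schemes have been compared, and large changes over time may make weak channels harder to detect.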